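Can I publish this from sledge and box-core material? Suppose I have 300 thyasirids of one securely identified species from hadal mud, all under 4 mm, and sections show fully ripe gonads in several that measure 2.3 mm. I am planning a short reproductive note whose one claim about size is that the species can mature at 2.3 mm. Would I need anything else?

A rushed note might slide from "ripe" to "full-grown", but yours makes no such leap. The trouble comes when people infer final size or shape from cores and sledges, which can miss large trench thyasirids. You claim only that maturity is possible at 2.3 mm, and a ripe animal of that length demonstrates it. Finding a much bigger one tomorrow would leave your statement intact, so there is no need to hunt through trawl catches. Describe the collection methods, show the sections with their shell lengths, and submit the claim as written.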